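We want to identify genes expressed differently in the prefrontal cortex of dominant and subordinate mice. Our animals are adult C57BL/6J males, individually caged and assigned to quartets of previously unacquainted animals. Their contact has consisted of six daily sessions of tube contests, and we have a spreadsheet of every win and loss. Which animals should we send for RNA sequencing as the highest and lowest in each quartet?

An expression contrast requires labels that reflect lasting relationships. Let p be the probability that one male beats another. For independent contests, the winner repeats with probability p² + (1−p)². An established relationship pushes this toward one, whereas an unsettled pair stays nearer one half. Both produce sortable totals, so your spreadsheet could yield two sequencing groups divided largely by luck.

Expect unsettled pairs here, probably because tube meetings give strangers too little territorial experience. It follows that you should build the relationships before collecting tissue. Have each age- and weight-matched pair meet once in each home cage for 30 to 60 minutes under dim red light. A male's share of the pair's defensive time, A/(A+B), should predict low rank better than attacks or weight do.

Then run two tube round robins daily, reversing the order, for at least seven days. Select animals only when repeat wins exceed coin-flip simulations and ranks hold for at least four round robins. Findings differ among laboratories, so confirm that reversals actually decline in your quartets.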